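A biochemist who sees evenly spaced lumps along a purified protein filament will naturally take them for protein domains. Yet on septins, membrane-binding proteins often made in bacteria, such lumps are probably bacterial lipid, spaced by the sites that hold it. A bump's appearance doesn't tell you what made it. For that you need another kind of measurement.

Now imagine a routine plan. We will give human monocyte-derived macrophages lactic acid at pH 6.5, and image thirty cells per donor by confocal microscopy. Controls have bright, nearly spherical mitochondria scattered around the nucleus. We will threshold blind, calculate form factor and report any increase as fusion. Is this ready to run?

Once again, we are naming something from its contour. Our presumed domain is the fused tubule, and our lipid is anything else that isn't round. Spheres score about 1, the lowest value possible, so stretching raises the score, but so does pinching in two. We could announce the opposite of what happened.

The plan needs an addition, then, because fragmenting dots can gain form factor, probably by budding. The biochemist can assay for lipid, but our bud and tubule are both mitochondrial, so we must test size. Prepare electron micrographs at the same time point, and measure the longest span of 100–150 mitochondria per condition from several donors. If the spans fall while form factor climbs, write "consistent with fragmentation".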